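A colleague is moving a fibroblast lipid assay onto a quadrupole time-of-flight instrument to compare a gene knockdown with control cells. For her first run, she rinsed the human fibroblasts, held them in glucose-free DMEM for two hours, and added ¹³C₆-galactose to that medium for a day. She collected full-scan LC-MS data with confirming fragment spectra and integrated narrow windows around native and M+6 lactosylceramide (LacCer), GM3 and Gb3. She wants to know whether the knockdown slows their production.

Most people would begin as she did, by clearing away the sugar that might compete with the tracer. In fibroblasts, however, glucose-free and low-glucose media both reportedly yield far less labeling than ordinary high-glucose DMEM. Galactose has its own route to UDP-galactose, while glucose supports energy supply and the making of ceramide and sialic acid. Withdrawal therefore probably sacrifices synthesis for little extra enrichment. Better mass resolution cannot recover lipid that was never made.

Her extraction windows also miss product. Epimerization passes label into UDP-glucose, and even with plentiful glucose, upwards of two thirds of labeled LacCer and GM3 is M+12. She can retrieve those peaks from her existing scans, but correcting the medium requires new cultures.

1. Seed roughly 100,000 cells per well in 12-well plates. Include several control lines, because healthy fibroblasts vary.
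2. A day later, supply fresh growth medium containing **25 mM glucose and 2.5 mM ¹³C₆-galactose**. Omit the starvation.
3. Collect all cultures at several matched times from 7 to 38 hours. Extract the equivalent of 30–50 µg of protein with internal standards.
4. Center singly charged windows on native m/z + 6.02 × n. Use n = 1 for hexosylceramide, 1 and 2 for LacCer and GM3, and 1 through 3 for Gb3. Amino sugars take up little label and can wait.
5. Total the labeled LacCer, GM3 and Gb3 to assess flow through LacCer synthase, since the first feeds the other two.
6. Verify that label accumulates and that M+12 predominates in LacCer and GM3. Confirm any apparent defect with a one- to two-hour ³H-sphingosine pulse.

The medium advice rests on limited qualitative evidence and an untested explanation. She can check it with 24-hour wells at 0, 5 and 25 mM glucose and fixed tracer, reading both labeled fraction and labeled amount per milligram of protein. Unless she measures precursor enrichment, she should report relative incorporation.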